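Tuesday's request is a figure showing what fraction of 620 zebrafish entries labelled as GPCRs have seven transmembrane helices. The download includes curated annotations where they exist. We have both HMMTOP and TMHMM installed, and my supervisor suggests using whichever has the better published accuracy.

Published accuracy cannot settle this choice. These two programs can swap places between GPCR collections, and nobody knows why labs get different answers. Because related receptors can share an error, a poor choice might cost me half my seven-helix calls. Switching to a profile method is no guarantee either.

I will check both, alongside other algorithms, on well-characterized receptors from every large subfamily, processed exactly like the rest. The figure will use curated counts, with gaps filled by a consensus constrained by experimental topologies of close homologs.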